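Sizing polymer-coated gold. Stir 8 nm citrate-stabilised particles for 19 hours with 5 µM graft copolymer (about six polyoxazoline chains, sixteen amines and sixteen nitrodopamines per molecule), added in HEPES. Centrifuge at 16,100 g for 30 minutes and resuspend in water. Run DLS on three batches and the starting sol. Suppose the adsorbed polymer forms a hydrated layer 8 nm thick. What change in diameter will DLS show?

Let's draw an 8 nm core and put 8 nm of polymer on each side. That gives 24 nm, and DLS should see nearly all of it because a hydrated brush drags its water along. Now we ask what else the treatment does.

The amines and HEPES can weaken citrate's charge stabilisation, and a polymer with many anchors could bridge particles. Even a modest cluster population would inflate the DLS result. However, a typical citrate sol contains roughly tens of nanomolar particles, so 5 µM gives us around a hundred or more polymers per particle. That favours rapid coverage, after which the polyoxazoline chains keep the cores apart. Substantial bridging is unlikely.

Could the cores change over 19 hours? HEPES and catechols can reduce gold salts, but a finished sol has little left, and adding just 2 nm to the diameter would require nearly doubling the gold in each core. Etching enough to matter is also implausible without a strong oxidant and gold-dissolving ligand. The nitro group makes the catechols more resistant to oxidative crosslinking as well.

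Then we have the spin. These particles are small and the coating adds drag, so we estimate that they travel only about half a centimetre to a centimetre. We may lose a fair share in the supernatant and slightly favour larger cores. For a reasonably narrow sol, that costs yield while shifting the diameter by perhaps a nanometre, which is small beside the coating. The brush should let the pellet redisperse in water.

We therefore expect an increase of about 16 nm, from roughly 8–10 nm to roughly 24–26 nm, allowing for the starting sol reading slightly above its core size. Half the increase estimates the layer thickness. A single narrow DLS peak and a plasmon band shifted by only a few nanometres would support that reading.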